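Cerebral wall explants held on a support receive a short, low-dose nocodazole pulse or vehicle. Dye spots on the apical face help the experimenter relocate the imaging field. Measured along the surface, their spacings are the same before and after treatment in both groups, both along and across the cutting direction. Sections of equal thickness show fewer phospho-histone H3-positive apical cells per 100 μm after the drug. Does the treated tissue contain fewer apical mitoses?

A hasty result that multiplied these densities by a remembered nocodazole factor of 1.25 would overstate them by a quarter and could erase a real deficit. The reason follows from how density arises.

Let a sectioned stretch of tissue contain N apical mitoses along L μm. Its density is D = 100N/L. For corresponding treated and vehicle stretches, define s = L(treated)/L(vehicle). Then:

**N(treated)/N(vehicle) = s × D(treated)/D(vehicle)**

When microtubule loss thins the wall and spreads the endfeet, s can reach 1.2–1.3, and D falls by around 20% even with N constant. Findings vary between laboratories, so check landmark spacing in each new preparation.

Here the dye spots stayed the same distance apart. Thus s = 1, no sideways spreading has diluted the sections, and the density ratio equals the count ratio.

Calculate 100 × count / traced length for each explant and compare the groups as usual, with a confidence interval based on independent embryos. A reliable decrease means fewer apical mitoses. Translating that into blocked nuclear arrivals requires live tracking, because the drug may also slow mitotic exit.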